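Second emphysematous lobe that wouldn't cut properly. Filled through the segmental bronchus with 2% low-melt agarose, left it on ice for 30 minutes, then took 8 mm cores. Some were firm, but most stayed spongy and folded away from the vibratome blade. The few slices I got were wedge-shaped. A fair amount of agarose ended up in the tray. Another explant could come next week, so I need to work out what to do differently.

Most likely the agarose escaped before it set, leaving the lobe underfilled. Emphysematous lung leaks through torn pleura and incomplete fissures, helped by collateral channels, while collapsed small airways keep other regions empty. The soft tissue then bends away from the blade, giving you wedges.

For the next explant, I would do the following:

1. Find the leaks first. Tie in the cannula, inflate gently with a little air, and look for bubbles under buffer. Clamp or suture tears and open airways, leave staple lines intact, and let the air out.

2. Keep everything warm. Bring the lobe to about 37 °C in buffer and hold the agarose at 39 to 40 °C, because cold tissue can gel it in the airways.

3. Use 3% low-melt agarose for more support. Fill each segment slowly until its periphery is evenly expanded, then clamp the bronchus. Forcing it will rupture more septa.

4. Allow 45 to 60 minutes submerged in ice-cold buffer, since 30 minutes on ice may not set the center.

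5. Cut slabs 1 to 2 cm thick and core only the firm areas, avoiding bullae. Rotate a sharp punch with little pressure.

6. Trim cores to under 1 cm tall, glue them flat, and surround them with 3 to 4% agarose. Start at 500 µm with a new blade, advancing at 0.1 to 0.3 mm/s with about 1.5 mm amplitude.

The first slab will help you identify any remaining problem. Spongy tissue with empty airways suggests leakage or a missed segment, solid airway plugs with empty alveoli suggest early gelling, and liquid agarose means it needs more cooling. If even firm cores give wedges, check the glue and blade clamp.

If the lobe won't hold agarose, cannulate small airways in a better-preserved piece, or inject at several sites with a fine needle. Record where the usable cores came from, because they will tend to represent the milder disease.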